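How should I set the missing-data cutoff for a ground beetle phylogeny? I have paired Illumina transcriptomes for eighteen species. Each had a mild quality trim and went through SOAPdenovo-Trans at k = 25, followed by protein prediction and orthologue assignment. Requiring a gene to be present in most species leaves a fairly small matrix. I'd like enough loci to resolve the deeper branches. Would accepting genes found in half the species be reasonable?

Revisit the assemblies before changing the cutoff. SOAPdenovo-Trans at k = 25 can recover roughly half as many conserved genes from mildly trimmed reads as from strictly trimmed ones. Repeat that loss across eighteen species and few loci will be widely shared. A looser cutoff admits the gaps without restoring any sequence.

Work through the following on two or three species.

First, pick your assembler, because it determines the trimming. Trinity and Trans-ABySS are good defaults, and a mild trim usually makes them slightly more complete.

Second, return to the raw reads and correct them with Rcorrector, keeping untouched copies for variants.

Third, for any SOAPdenovo-Trans run, follow correction with Trimmomatic adapter clipping and `SLIDINGWINDOW:4:15 MINLEN:30`. Hold to this even if almost a quarter of your reads are discarded. The smaller, cleaner input can yield many more genes.

Fourth, give those filtered reads a run at k = 21 and another with multiple k-mers, and compare both with Trinity. They can match or overtake it for gene recovery, although the multiple k-mer route may give more fragmented or less accurate sequences.

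Fifth, where a species has several libraries, use them all. Compare a pooled assembly with separate ones that you merge and cluster. Look at duplicated as well as complete BUSCO genes, because redundancy complicates orthologue assignment.

Sixth, test mild against strict trimming with the libraries and assembler held constant. This advice rests on a small base of plant data, so beetles may respond differently. Examine BUSCO recovery, intact open reading frames and the read mapping rate. When all are weak, particularly if GC content is raised, check adapters and trim further before concluding that coverage is too shallow.

Then rebuild every species with the winning procedure, reassign orthologues and choose your cutoff from the new matrix.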